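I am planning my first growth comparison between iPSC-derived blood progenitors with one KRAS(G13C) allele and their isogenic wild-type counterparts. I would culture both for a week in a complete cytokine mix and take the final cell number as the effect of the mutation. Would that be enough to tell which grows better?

The winner depends on the mix. With just SCF and FLT3L, the mutants divide more and die less than wild type, whereas media containing IL-3 leave you with fewer mutant than wild-type cells. Findings vary among labs, so test this in your own lines. Split each sort into SCF/FLT3L, SCF/FLT3L/IL-3 and your complete mix. After seven days, take absolute live counts and stain for EdU incorporation and Annexin V/7-AAD. Expect a mutant advantage only without IL-3. Run three independent differentiations, and write one conclusion per medium from your measurements.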